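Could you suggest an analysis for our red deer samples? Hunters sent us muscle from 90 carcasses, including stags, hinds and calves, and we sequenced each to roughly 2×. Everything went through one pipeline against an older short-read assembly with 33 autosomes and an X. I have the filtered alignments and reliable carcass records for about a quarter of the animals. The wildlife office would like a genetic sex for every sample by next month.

Use the ratio of X to autosomal coverage, called Rx, and let your own deer determine where the boundaries go.

Start by converting each chromosome's read count to reads per base. Within each animal, divide the X figure by each autosomal figure, giving 33 ratios. Their average is Rx, and their standard deviation over √33 is its standard error (SE).

Next comes the part that matters most: draw a histogram of all 90 values before calling anything. Scripts written for humans expect peaks at 1.0 and 0.5, and demand an interval above 0.80 for females or below 0.60 for males. Your peaks may be lower. Even well-covered modern sheep genomes give about 0.74 and 0.42 on Oar_v4.0, possibly because the assembly is incomplete. A similar displacement would leave most of your hinds unassigned, however deeply you sequenced.

Once you see two distinct peaks, run k-means with k = 2 and treat the higher group as XX, even if it is well short of 1.0. Its mean should be around double the other's. If you see only one peak, use your recorded animals as controls, since k-means returns two groups regardless.

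Now draw two boundaries within the gap, one beneath the females and one above the males, keeping some space between them. An animal is female if Rx − 1.96 × SE clears the higher boundary, male if Rx + 1.96 × SE stays under the lower, and otherwise undetermined. The sheep starting values are 0.65 and 0.50, but they are not independently validated and shouldn't simply be transferred to deer. Should your peaks match theory, the human values are fine.

Finally, compare the calls with the carcass records. Many males, hardly any females and a compact undetermined group point to misplaced boundaries. Reserve checks for mixed tissue or chromosomal abnormalities for deer lying outside both groups, and recalibrate if you change the reference or filters.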